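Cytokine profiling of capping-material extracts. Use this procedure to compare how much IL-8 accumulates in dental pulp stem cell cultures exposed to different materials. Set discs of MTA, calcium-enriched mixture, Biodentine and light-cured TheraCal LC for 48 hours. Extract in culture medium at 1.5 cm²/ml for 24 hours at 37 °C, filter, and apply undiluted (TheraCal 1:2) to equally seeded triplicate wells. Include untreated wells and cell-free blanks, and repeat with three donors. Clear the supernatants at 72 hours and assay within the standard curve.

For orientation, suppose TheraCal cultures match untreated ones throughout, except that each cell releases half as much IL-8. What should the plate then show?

The IL-8 concentration in a supernatant depends on how many cells are secreting, how much each releases over the 72 hours, and the volume of medium. A low reading could therefore mean that an extract has killed cells or slowed their growth, which is a reasonable thought with a resin-containing material such as TheraCal. For that to contribute, however, the TheraCal wells would need to hold fewer living cells for some part of the incubation. Here they are seeded equally and match the untreated wells throughout, so cell number and viability cancel out of the comparison, leaving only release per cell.

The 1:2 dilution describes the dose of extract that the cells received. It is made before any IL-8 is secreted, so the result is not multiplied by two. The cell-free blanks supply the background, and reading within the standard curve lets the signal be converted to concentration. Compare these concentrations, since raw absorbance need not scale proportionally. Donors may differ in baseline output, so average each set of triplicates and express it relative to the same donor's untreated wells.

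The plate should show about half as much IL-8 in the TheraCal supernatants as in the untreated ones, a ratio near 0.5 for each of the three donors, with ordinary scatter among replicates.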